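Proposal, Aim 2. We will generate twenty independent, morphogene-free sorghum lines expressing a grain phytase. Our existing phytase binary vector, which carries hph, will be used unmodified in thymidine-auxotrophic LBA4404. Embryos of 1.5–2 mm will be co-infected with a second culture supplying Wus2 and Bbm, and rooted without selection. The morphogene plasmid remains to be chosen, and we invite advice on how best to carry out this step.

Review. This aim relies on stimulation at a distance, since the responding cells will lack the stimulating genes. A part proven inside the cell that expresses it has not thereby been shown to produce enough for surrounding cells.

The obvious candidate, a well-tried single-vector cassette with Axig1 driving Wus2, is just such a part. Supplied from a second culture, it can give no trait-bearing plants, probably because this weak promoter makes too little WUS for the adjacent cells. The authors could lose a season's embryos and blame the phytase. The vectors behind this explanation differ in other respects too, so it remains unproven, but the practical choice is clear.

The proposal should specify a plasmid in which the strong PLTP promoter drives Wus2 as well as Bbm. Please confirm the promoter on Wus2 itself, because a plasmid described as a "PLTP vector" may have it only on Bbm. Suspend both cultures to OD550 0.7 and combine them 9:1, with the phytase culture in excess. Budget about 400 embryos, which assumes 10% usable events with a twofold margin, and discard regenerants that carry morphogenes or lack the phytase gene.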